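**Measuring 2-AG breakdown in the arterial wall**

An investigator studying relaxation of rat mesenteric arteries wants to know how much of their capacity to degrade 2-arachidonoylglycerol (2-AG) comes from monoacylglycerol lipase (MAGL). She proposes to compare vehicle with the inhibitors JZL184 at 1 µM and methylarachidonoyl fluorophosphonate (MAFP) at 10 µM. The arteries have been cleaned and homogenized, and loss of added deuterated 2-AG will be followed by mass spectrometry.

The proposed concentrations are appropriate. They would be troublesome in a tension recording, because JZL184 above 300 nM and MAFP above 30 nM are reported, on limited evidence, to relax phenylephrine-contracted mesenteric arteries by themselves. That relaxation can be mistaken for an enhanced response to 2-AG. A homogenate has no tone to lose, so the usual micromolar concentrations can be used to obtain thorough inhibition.

1. Divide each animal's homogenate into aliquots containing equal amounts of protein. Assign them to vehicle, 1 µM JZL184 or 10 µM MAFP, with the same solvent content throughout.
2. Include a tube of buffer without tissue to reveal losses unrelated to enzymes. Also prepare a time-zero sample, quenched before substrate is added.
3. Preincubate the reaction tubes for a fixed period, such as 30 minutes at 37 °C. Equal timing matters because both inhibitors bind covalently and their effect accumulates.
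4. Add deuterated 2-AG to 1 µM and incubate for 20 minutes.
5. Stop the reactions with cold organic solvent, add an internal standard distinguishable from the substrate, and extract the lipids.
6. Measure labeled 2-AG and 1-AG and add them together. Since 2-AG isomerizes spontaneously, omitting 1-AG would overstate breakdown.
7. Calculate the percentage remaining as 100 × (sum at 20 minutes)/(sum at time zero). Compare treatments within each animal, counting animals as the replicates.

Little substrate should remain with vehicle. Protection by JZL184 supports a role for MAGL, while further protection by MAFP may reflect other hydrolases or incomplete inhibition by JZL184. To express the JZL184-sensitive share as a fraction of total activity, repeat with shorter incubations or less protein so that loss is linear with time, and compare the rates.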